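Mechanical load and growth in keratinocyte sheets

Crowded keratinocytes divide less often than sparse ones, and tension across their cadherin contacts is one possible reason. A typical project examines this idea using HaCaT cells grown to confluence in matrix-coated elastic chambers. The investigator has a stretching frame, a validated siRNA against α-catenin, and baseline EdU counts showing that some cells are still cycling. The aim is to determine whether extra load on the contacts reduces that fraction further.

Build the experiment around continuous inhibition of focal adhesion kinase (FAK). A stretching frame loads cell-matrix attachments along with cadherin contacts, and the resulting FAK activity can promote enough proliferation to obscure junctional suppression entirely. Confluent cells with almost no stainable focal adhesions are not exempt.

Four conditions are required, each both static and stretched: vehicle, inhibitor alone, inhibitor with control siRNA, and inhibitor with α-catenin siRNA. The knockdown is tested under inhibition because the suppression must be visible before its loss can be detected.

After about 40 hours of confluent culture in normal calcium, add PF-573228 at a starting concentration of 10 µM. Wait two hours, impose 20% uniaxial strain for six, and label with 10 µM EdU for another two, maintaining both drug and strain.

Compute log(stretched fraction / static fraction) for at least four independent repeats. Masked suppression gives values near zero with vehicle, negative with inhibitor, and near zero once α-catenin is also depleted.

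Because laboratories disagree, treat this pattern as a prediction to test. Use basal phospho-Tyr925 staining to establish that your keratinocytes activate FAK under strain and that the dose prevents it.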